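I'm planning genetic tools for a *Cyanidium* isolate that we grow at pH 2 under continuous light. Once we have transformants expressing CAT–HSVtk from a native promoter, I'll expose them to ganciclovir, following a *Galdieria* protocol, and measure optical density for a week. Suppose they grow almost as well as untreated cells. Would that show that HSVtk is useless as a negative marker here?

**Best answer:** It would only count against that one drug. You are moving a gene and its partner compound into a new host together. Such pairs can fail even between relatives, and one failure can't tell you which half to replace.

Your isolate's relatives show the risk of discarding a usable gene. Ganciclovir works in *Galdieria* yet barely slows CAT–HSVtk *Cyanidiococcus*, and nobody knows why. In that same *Cyanidiococcus*, 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) kills most marked cells within seven days, spares wild type, and allows marker-free outgrowth at about day 21.

Conditions for *Cyanidium* aren't established, so test 5-FdU alongside ganciclovir. Try 0, 2.5, 5, 10, 20 and 40 µg/mL on both transformants and wild type, without chloramphenicol. At day 7, look for a dose that kills only the transformants. If every dose merely slows them, try another HSVtk substrate before abandoning the marker.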